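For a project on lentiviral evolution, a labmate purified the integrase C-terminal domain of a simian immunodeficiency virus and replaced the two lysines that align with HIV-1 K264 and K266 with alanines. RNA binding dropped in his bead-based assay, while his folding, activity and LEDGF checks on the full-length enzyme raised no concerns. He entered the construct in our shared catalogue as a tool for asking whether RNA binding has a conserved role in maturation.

That description is premature. In HIV-1, these residues also serve INI1/SMARCB1 binding, and K264A/K266A, like R269A/K273A, weakens both interactions comparably in the isolated domain. None of his checks reports on that contact. The overlap needs testing in the simian protein, so he should measure binding to RNA and INI1 residues 183–304 together, below saturation and near 100 mM NaCl, calculating (mutant − background)/(wild type − background) for each. Unless INI1 binding stays close to wild type, the construct cannot tie any maturation defect to RNA alone.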